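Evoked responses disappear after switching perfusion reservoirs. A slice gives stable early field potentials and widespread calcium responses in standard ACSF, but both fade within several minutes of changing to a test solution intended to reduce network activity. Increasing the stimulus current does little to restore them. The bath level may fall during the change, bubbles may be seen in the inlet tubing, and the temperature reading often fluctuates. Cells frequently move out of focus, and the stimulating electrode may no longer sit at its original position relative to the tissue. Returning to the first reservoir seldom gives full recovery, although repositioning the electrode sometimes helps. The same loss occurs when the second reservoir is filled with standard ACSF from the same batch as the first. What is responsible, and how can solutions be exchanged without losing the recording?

The switch is mechanically disturbing the preparation. Identical ACSF produces the same loss, so the test compound isn't needed to explain it. Most likely, air entry or a change in flow drops the bath level and shifts the slice relative to the electrode, which explains the lost focus and why repositioning helps. Interrupted oxygenation and temperature swings probably contribute to the poor recovery.

Work through these in order:

1. Keep air out. Prime both lines and join them at a three-way valve or manifold near the chamber, followed by a bubble trap. Never move an inlet tube between bottles while it is drawing.

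2. Match the flows. Measure each line and set both to the same rate, around 2 to 3 ml/min. With gravity feed, match the heights of the liquid surfaces and vent both reservoirs.

3. Stabilise the level. Fix a bevelled suction outlet so that it sips continuously, ideally in a separate well.

4. Match temperature and gassing. Bubble both solutions with carbogen for at least 20 minutes and warm them to about bath temperature, since cold ACSF releases bubbles in an inline heater.

5. Secure the preparation. Use a harp, and anchor the tubing and electrode cables so that turning the valve cannot tug on anything.

Test first without a slice, watching level and temperature through several switches. Bubbles immediately after switching suggest an unprimed line or leaky fitting, bubbles appearing only beyond the heater suggest outgassing, and a level change without bubbles suggests unequal flow. A dye run will also give you the exchange time.

Then repeat the ACSF-to-ACSF switch with a slice, photographing the electrode position beforehand. Aim for ten minutes of stable baseline and a field response that stays within about 10% afterwards. Only then try the test solution, and treat the earlier drug runs as uninterpretable.

If switching still disturbs the recording, recirculate from one gassed reservoir and add concentrated stock to it, with a vehicle addition as the control.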